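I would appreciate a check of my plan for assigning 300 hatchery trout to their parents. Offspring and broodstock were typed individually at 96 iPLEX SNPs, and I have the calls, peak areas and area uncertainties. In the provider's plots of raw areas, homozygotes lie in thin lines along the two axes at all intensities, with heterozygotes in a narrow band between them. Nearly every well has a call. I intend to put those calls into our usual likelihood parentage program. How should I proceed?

Your calls are a suitable input, so go ahead.

Reworking the areas is worthwhile when absent alleles acquire small spurious peaks. Homozygotes then drift toward the heterozygotes, particularly at low intensity, and subtracting each area's uncertainty before calculating the allelic proportion can draw them back together. Your raw homozygotes follow the axes even when the signal is weak, so there is no such scatter to remove. With distinct clusters and nearly complete calls, genotype probabilities would mostly repeat what you already have.

First, apply your normal filters for sample and SNP call rates, and check for duplicate fish. Next, supply the broodstock genotypes and any mating records, and run the assignment with a small genotype error rate, such as 1%. That allowance keeps one conflicting SNP from overturning an otherwise convincing family. Finally, inspect each offspring's likelihood margin between its best and second-best parent pairs, along with its Mendelian mismatches. Leave close cases unresolved or retype them, and review any SNP that conflicts repeatedly across families.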